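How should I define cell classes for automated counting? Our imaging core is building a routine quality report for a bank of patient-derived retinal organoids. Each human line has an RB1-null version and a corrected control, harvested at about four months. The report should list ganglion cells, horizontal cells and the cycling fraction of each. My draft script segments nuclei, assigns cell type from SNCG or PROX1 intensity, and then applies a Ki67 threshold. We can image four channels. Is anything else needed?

That script could report that neurons multiply in the mutant lines when their share is actually falling. Proliferating cone precursors in RB1-null organoids can stain for SNCG and PROX1, inflating both the counts and the cycling fractions. The essential fix is to read a cone marker in every cell you classify. A second neuronal marker may be shared as well, and a tumor mask from a neighboring section cannot identify individual cells.

1. Stain each counting section for nuclei, Ki67, a cone marker and one lineage marker. Use SNCG or RBPMS for ganglion cells, and PROX1 or LHX1 for horizontal cells. RBPMS and LHX1 may be cleaner, but need testing.

2. Select the cone marker on controls. RXRγ reveals the misleading cells but also labels some normal ganglion cells. If it removes neurons from corrected lines, try CRX or OTX2 and verify tumor labeling.

3. Segment through z-stacks, linking cytoplasmic signal to the correct nucleus. Classify lineage-positive, cone-negative cells as candidate neurons and double-positive cells as cone-like. Only then apply the Ki67 threshold to each class.

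4. For every antibody and genotype, output contamination as double-positive cells divided by all lineage-positive cells, and favor antibodies with low values. Output the cycling fraction as Ki67-positive candidates divided by all candidates. Include numbers per organoid, since tumor growth dilutes percentages.

5. Flag apical ganglion candidates for inspection. True ganglion cells are mostly basal, while the misleading cells gather in the photoreceptor layer.

6. If cycling candidates remain, request a further panel containing VSX2, because progenitors also accumulate and can express PROX1.

7. Where possible, compare with single-cell RNA sequencing, with doublets removed and clusters annotated from many genes. If it disagrees, look for your staining markers in the proliferating cone cluster.

These rules have not been benchmarked, so measure the overlap in each line. A low neuron count also cannot distinguish blocked differentiation from earlier death.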